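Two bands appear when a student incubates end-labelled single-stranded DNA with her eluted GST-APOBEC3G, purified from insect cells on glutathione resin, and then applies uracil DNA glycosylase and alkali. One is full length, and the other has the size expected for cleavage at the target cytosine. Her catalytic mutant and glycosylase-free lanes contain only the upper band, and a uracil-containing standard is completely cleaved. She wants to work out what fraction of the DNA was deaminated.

Ordinarily one quantifies the eluate's reaction, which misleads if elution has inactivated the enzyme. Insect-cell GST-APOBEC3H haplotype I can fail that way and should be tested on freshly washed beads. Her eluate, however, makes product, so the ordinary calculation applies.

Each deamination at the target creates a uracil, which the workup converts into one shorter labelled fragment. Every unreacted molecule retains one label too. Background-subtracted product intensity P and substrate intensity S are therefore proportional to molecule numbers, and their sum represents all the DNA. She should report P/(P + S).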